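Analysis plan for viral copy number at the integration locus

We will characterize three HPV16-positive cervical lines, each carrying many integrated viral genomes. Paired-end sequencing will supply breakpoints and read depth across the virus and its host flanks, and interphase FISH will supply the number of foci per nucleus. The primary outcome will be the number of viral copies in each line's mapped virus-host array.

Conventionally, one major breakpoint pair, one prominent focus and matching viral and flanking depth would place every copy in that array, yet virus-only tandem arrays can accompany all three findings. We will therefore classify arrangements by fiber-FISH, including virus-positive fibers without flanking signal. Because fiber proportions do not measure copy shares, these will come from a single-cutter Southern blot of the sequenced passage, with a separate non-cutter digest for episomes. We will report the outcome as an approximate culture average, calculated as total copies multiplied by the junction bands' share of viral signal.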